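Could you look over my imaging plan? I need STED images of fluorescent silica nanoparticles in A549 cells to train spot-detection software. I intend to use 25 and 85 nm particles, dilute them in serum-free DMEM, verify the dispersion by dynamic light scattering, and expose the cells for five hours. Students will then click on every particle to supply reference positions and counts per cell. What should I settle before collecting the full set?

Change the exposure medium first. In serum-free DMEM, both sizes cover A549 cells in micrometre-sized clumps, even when light scattering says the suspension is well dispersed. Your students would face saturated patches with no centres to click. Turning down the excitation makes single particles disappear, and watershed segmentation cannot supply the labels, because merged signals lack the dips it needs.

1. Expose the cells in DMEM with 10% fetal bovine serum. This gives discrete, countable spots and will do the most for your training set.

2. Prepare a fresh dispersion at about 9 × 10¹⁰ particles/mL and keep your five-hour exposure. That means around 1.2 µg/mL for the 25 nm silica and 50 µg/mL for the 85 nm silica. There may be room to improve on this dose, but it is a practical first choice. High concentrations clump even with serum, and this one still clumps without it.

3. Run a small pilot before any STED session. For each size, expose cells with and without serum at your intended dose and time. Image them by confocal microscopy at low power, keeping the settings fixed, and accept a condition only if the cells show separate, unsaturated spots. Should clumps remain in serum, reduce the dose first, then image again, as dilution may or may not clear them.

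4. Have the students annotate objects, since a single spot can contain several small particles. Record the medium with every image and give totals as objects per cell in that medium. They cannot serve as reference values for serum-free uptake, for which clumped samples support a qualitative confocal description.

5. Repeat the pilot if you broaden the set to other cells, materials, coatings, exposure times or microscopes, since any of these might alter what you see.

For this collection, put serum in the DMEM, confirm clean spots for both sizes, and then acquire the images for annotation.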